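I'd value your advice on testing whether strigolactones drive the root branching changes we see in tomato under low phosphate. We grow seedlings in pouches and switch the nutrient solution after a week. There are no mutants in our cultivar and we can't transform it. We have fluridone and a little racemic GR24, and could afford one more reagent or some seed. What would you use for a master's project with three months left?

I'd spend the money on seed of a strigolactone-deficient tomato in another background, such as a published CCD7 or CCD8 line, with its own wild type. Changing cultivar costs you less certainty than using fluridone, which also lowers ABA and bleaches the plants. Ask the originating lab this week, checking that they can send enough to avoid bulking and whether import or GM approval is needed.

Grow both genotypes at high and low phosphate, say 1 mM and 10 µM with potassium balanced, each with solvent or 1 µM GR24. Aim for eight pouches per combination, rinse them at the switch, and renew solutions every two days because GR24 hydrolyses. Score lateral number, lateral length and primary length after 10 to 14 days. Pilot these conditions while waiting, leaving time for two full runs.

If the wild type responds to low phosphate, the deficient line responds less, and GR24 restores the response, you have good evidence. Racemic GR24 can also activate KAI2 signalling, so its effects alone are insufficient.

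If seed can't arrive within a month, or the answer must concern your cultivar, buy the biosynthesis inhibitor TIS108 instead. Try 0.1, 1 and 3 µM, choose a dose without general stunting, and use the same rescue design. That conclusion will be more tentative, since its specificity in tomato is less well established.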